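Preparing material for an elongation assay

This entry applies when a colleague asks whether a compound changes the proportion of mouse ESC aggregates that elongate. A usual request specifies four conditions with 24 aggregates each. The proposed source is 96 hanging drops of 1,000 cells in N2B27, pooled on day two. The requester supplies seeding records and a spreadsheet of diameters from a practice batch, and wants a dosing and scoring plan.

Change the vessel before planning the doses. In N2B27, such drops tend to contain multiple aggregates of assorted sizes. Size affects elongation, so this variation could hide or mimic a compound's effect. Experience of single aggregates in serum/LIF drops does not carry over.

1. Dispense counted cells into non-adherent, round-bottomed 96-well plates, because cells in N2B27 coalesce into one aggregate there.
2. Begin near 300 cells per well and test roughly 200–800 for the line. Smaller aggregates may grow poorly, while those above about 600–800 cells tend towards disorganisation or multiple outgrowths.
3. Verify one aggregate per well at 48 hours, and house them separately so they cannot fuse.
4. Give the inducing signal at 48–72 hours in all conditions, since reproducible shape also depends on timing. Score elongated aggregates as a fraction of all verified aggregates.

If drops are unavoidable, use these steps.

1. Image around ten drops just before harvest and take the mean aggregate count, k. The supporting evidence is slight and gives no dependable figure.
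2. Budget for 96 × k × the fraction recovered, because the supply may be several times the drop count.
3. Record average starting size as at most 1,000/k cells. Diameter scales roughly as k^(-1/3), though this assumes equal spheres. Calling them 1,000-cell aggregates would misstate what was treated.
4. Base magnification, field number and debris exclusion on those images. Check whether the practice spreadsheet omitted small aggregates, as that would exaggerate size and consistency.
5. Reconcile the harvest with the budget. A large gap suggests loss, fusion or too strict a cutoff, even if exactly 96 remain.
6. Allocate aggregates randomly, and report drop counts and all starting sizes with the elongation scores, so readers can judge whether the groups were comparable.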